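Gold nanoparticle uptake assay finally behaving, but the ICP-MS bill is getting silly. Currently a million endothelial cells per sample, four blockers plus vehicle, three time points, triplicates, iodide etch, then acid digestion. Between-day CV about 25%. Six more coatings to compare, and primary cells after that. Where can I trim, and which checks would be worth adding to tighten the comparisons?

Trim time points and blockers first, since the full design costs 45 samples per coating.

1. Screen all coatings at one time within the linear uptake range, in duplicate on three days. With your current coating as reference, that's 42 samples.
2. Normalize to that reference daily and to cell number, which should absorb much of the 25% CV.
3. Reserve blockers, with viability checks, and primary cells for the best two.
4. Pilot 100,000 to 200,000 cells. This saves primaries, though rarely fees, so ask about ICP-OES if gold is plentiful.

Add a digestion blank, a particle spike and a cell-free well per run. For each coating, check aggregation in medium, administered gold and etch efficiency on cells exposed at 4°C, because a coating that resists etching will masquerade as your winner.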